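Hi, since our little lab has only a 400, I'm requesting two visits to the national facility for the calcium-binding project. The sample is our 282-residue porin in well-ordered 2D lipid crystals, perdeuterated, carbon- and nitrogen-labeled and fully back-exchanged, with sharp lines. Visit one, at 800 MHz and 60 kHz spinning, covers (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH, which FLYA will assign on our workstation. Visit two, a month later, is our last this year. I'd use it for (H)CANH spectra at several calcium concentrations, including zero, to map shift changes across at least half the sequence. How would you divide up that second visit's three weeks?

A calcium shift can be mapped only if its peak is assigned, so the goal requires at least 141 residues that are both reliably identified and traceable through the titration. Spending all three weeks on calcium assumes that the first visit delivers them.

Full back-exchange removes the concern that protected barrel amides remain deuterated, and perdeuteration with 60 kHz spinning at 800 MHz should give good proton resolution. Sharp lines, however, describe only the residues that appear. Mobile or disordered porin loops can vanish from cross-polarization spectra even in well-ordered crystals. More residues drop out during the longer transfers, especially in (H)(CA)CB(CA)(CO)NH, and lipid takes up part of the rotor. A residue may thus give a good (H)CANH peak yet lack the sequential CB link needed to place it. Among 282 residues, overlap makes further links ambiguous, and FLYA cannot supply missing evidence.

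Coverage cannot be predicted exactly, but these cumulative losses could well leave fewer than half the residues securely assigned. The 400 is unlikely to fill the gaps, making visit two the last opportunity this year. Fortunately, (H)CANH is among the most sensitive experiments in the set. At an estimated one to two days per spectrum, a short titration needs only about a week.

The main risk is therefore ending the year with a finely sampled titration of too few assigned peaks. FLYA should be run and its confident assignments inspected during the intervening month, to identify the gaps. The second visit should then budget about twelve days for assignment, using longer acquisitions of the weak CB experiments and amide-to-amide correlations on the calcium-free sample. Seven days would follow for zero and three calcium concentrations, with two allowed for setup and sample changes. The assignment days should pass to the titration only if confirmed, resolved assignments already comfortably exceed 141.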